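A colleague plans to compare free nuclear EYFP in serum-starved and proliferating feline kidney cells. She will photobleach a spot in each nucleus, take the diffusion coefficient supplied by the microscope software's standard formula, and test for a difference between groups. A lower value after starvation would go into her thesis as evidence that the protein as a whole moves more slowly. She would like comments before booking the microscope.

The experiment is sound, but the formula cannot support that conclusion. In this system, an apparent difference in D of around 1.5-fold can be reproduced with an identical fast D and a few percent of slow molecules in one group. Whether those molecules exist is disputed, and findings vary between labs, so she should examine both groups herself.

The essential revision is to replace the instant-bleach formula with a simulation using her actual bleach timing and each group's nuclear outline. She should begin with one component and inspect early and late residuals across independent experiments. Purified EYFP in viscous solution provides the control, and a misfit there means the imaging or model needs repair.

Only a recurring mismatch confined to nuclei warrants trying a second component. Suitable starting values are 96% at 50 µm²/s and 4% at 1 µm²/s. The result is descriptive, since general hindrance by chromatin can fit the same way.

If the addition removes the mismatch, she should compare fast D and slow fraction separately. Otherwise, she should keep one component.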